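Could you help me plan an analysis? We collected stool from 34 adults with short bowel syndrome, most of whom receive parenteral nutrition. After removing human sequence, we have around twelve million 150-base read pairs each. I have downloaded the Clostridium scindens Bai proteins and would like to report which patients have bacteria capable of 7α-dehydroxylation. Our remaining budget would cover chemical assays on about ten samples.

Build your calls around baiE. In short bowel stool, baiA, baiB, baiCD, baiF and baiH can all appear with almost no secondary bile acids, probably through homologs, so even their agreement can mislead.

1. Add Bai references from uncultured Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25, plus homologs as decoys. C. scindens alone misses major carriers, while looser thresholds can admit baiE-like genes outside complete operons.
2. Search all eight proteins, starting at 80% identity over 30 residues and two independent fragments per gene. Inspect the sample-by-gene table.
3. Call positives when baiE accompanies baiG or baiI, checking that the other five are present. Call negatives when baiE, baiG and baiI are all undetected.
4. Flag other combinations and inspect their alignments. If forced, let baiE decide, because producers can lack baiG or baiI.

At your depth, a carrier at 0.1% yields only about two baiE fragments, so negatives cannot exclude rare carriers. These rules rest on little evidence. Spend your assays on deoxycholic and lithocholic acids across positive, negative and uncertain samples.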